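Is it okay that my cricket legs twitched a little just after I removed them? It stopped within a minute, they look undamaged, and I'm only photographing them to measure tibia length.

Yes, that's normal. The nerves and muscles in a detached leg stay alive for a while, and the cut nerve can fire and cause brief twitching. The tibia is rigid cuticle, so its length won't change.

Go ahead and photograph them. Lay each leg flat, with a scale at the same height as the tibia, and measure between the same two landmarks each time. If you can't take the pictures today, freeze the legs in labelled, sealed tubes so they don't dry out and become brittle.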